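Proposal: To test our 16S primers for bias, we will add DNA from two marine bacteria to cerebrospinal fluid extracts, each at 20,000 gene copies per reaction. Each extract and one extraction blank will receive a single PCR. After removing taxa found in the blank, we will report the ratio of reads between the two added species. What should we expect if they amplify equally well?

Review: A single control is standing in for the background of many reactions. Templates scarce enough to land in some tubes and miss others can escape such a control, so your filtered tables may well contain reagent bacteria. In a survey of what lives in the fluid, those could become false discoveries.

Your endpoint, however, is one added species divided by the other. Stray taxa reduce both shares of the reads by the same factor, which cancels. Even a stray molecule identical to one of your standards would be one copy among 20,000.

Expect a ratio near one, and read a consistent departure as bias, provided the inputs are accurately quantified. The single blank is adequate for this purpose, and I recommend proceeding as written.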